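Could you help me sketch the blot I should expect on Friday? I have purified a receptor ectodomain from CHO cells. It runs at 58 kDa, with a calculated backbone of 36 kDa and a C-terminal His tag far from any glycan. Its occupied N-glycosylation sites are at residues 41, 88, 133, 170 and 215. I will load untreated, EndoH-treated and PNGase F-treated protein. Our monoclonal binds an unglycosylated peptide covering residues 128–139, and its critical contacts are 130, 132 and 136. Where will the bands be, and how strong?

Most people would draw their darkest, sharpest band at 36 kDa in the PNGase F lane. I would draw a dashed outline there, labelled "protein present but possibly undetected."

Your occupied site at 133 sits among the contacts. PNGase F converts that asparagine to aspartate, putting a new negative charge inside the epitope. This could prevent binding even though 133 is not a critical contact. Your peptide result shows only that the antibody can do without sugar.

EndoH leaves the asparagine with one sugar attached, so that lane may stay visible. Draw it near the untreated 58 kDa band if your glycans are mostly complex, or smeared downward if they are mixed.

On Friday, run a Coomassie gel and an anti-His blot of the same digests. Include an enzyme-only lane, because PNGase F runs near 35 kDa. If both controls show your protein where the monoclonal shows nothing, recognition has been lost.

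Evidence for this effect is limited, and the charge explanation is unproven. You can test it by comparing binding to peptides with asparagine or aspartate at 133.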